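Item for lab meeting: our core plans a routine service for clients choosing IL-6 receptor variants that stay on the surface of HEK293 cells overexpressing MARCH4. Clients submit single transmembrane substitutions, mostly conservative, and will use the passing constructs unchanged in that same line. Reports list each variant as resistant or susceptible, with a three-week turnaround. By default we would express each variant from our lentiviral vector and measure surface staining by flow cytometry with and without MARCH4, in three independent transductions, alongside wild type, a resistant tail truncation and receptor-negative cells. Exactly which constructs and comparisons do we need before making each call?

The call I need to support is that a particular construct stays on the surface of these HEK293 cells when MARCH4 is overexpressed. Clients will use that same construct in that same line, so the assay closely matches the intended use.

At transduction, variants could receive different copy numbers, and very high receptor expression might outrun MARCH4. Three independent transductions will expose an erratic result, while wild type run alongside shows whether MARCH4 is effective at the usual expression level. The tail truncation shows what resistance looks like under those conditions.

Once translated, a variant could be retained in the ER and appear unaffected by MARCH4 simply because little ever reaches the surface. Its staining without MARCH4, compared with wild type and receptor-negative cells, already reveals that. Loss of the antibody epitope is unlikely with a transmembrane substitution and would show up in the same comparison.

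At the surface, the receptor could be shed, internalized, recycled or degraded. A substitution might preserve staining by changing one of these rates while still being ubiquitinated. That would matter if I were claiming to have mapped MARCH4 recognition, but clients are choosing receptors that remain on the surface, and any of those routes delivers that. Total protein blots, ubiquitination assays and further substitutions at each position would not change their choice. Signaling competence is likewise outside what the report claims.

I see little risk of a misleading call that the existing controls would miss, so we should run the default: each variant, wild type and the truncation, with and without MARCH4, in three transductions, plus receptor-negative cells. A variant is resistant when it has clear surface expression and its background-subtracted retention with MARCH4 consistently resembles the truncation's. Otherwise it does not pass. No additional constructs are needed.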